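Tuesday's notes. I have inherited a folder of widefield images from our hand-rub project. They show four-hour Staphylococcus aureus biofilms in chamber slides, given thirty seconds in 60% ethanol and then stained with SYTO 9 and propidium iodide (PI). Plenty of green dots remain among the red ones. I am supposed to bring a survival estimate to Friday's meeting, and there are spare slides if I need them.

I must first see inside those green cells, so I will repeat the treatment and use structured illumination. SYTO 9 also sticks around the periphery and stays despite PI. A damaged cell whose nucleic acids have apparently escaped would be a PI-negative ring, indistinguishable from a live cell in my folder. Not every lab sees this, so I need to look for myself. I will count rings as damaged and keep them in the denominator. Meanwhile, assuming little extracellular PI staining, green means "at most this many survived" and red means "at least this many were damaged".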